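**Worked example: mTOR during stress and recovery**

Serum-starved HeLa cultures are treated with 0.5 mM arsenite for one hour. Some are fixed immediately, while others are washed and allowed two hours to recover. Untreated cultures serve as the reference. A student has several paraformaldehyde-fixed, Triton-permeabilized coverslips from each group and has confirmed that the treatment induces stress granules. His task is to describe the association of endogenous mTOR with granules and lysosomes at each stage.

In arsenite-treated cells, the apparent location of mTOR depends on which antibody is applied. Clone 7C10 from Cell Signaling marks it on lysosomes, while sc-1549-R from Santa Cruz marks it in stress granules. Following either alone would give half the history, however many compartments were counterstained. Knockdown would not disclose the omission, since a stain can be specific without being complete.

The student should thus build two parallel series, each covering all three stages. The first combines 7C10 with LAMP1, and the second combines sc-1549-R with TIAR or G3BP1. Their shared rabbit origin keeps the mTOR antibodies on different coverslips, although both markers may be included where species allow. Lacking sc-1549-R, he must first screen antibodies to various epitopes for granule staining in the stressed group.

He should also prepare paired coverslips for Raptor. At the end of treatment, this mTORC1 component is expected in granules and depleted from lysosomes, despite continued 7C10 labeling. Lysosomal mTOR is consequently insufficient evidence of an assembled complex. Conversely, Raptor in apparently mTOR-free granules casts suspicion on the mTOR antibody.

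For every stain and compartment, he calculates:

Enrichment = mean intensity within the marker mask / mean intensity in nearby cytoplasm

Each antibody's values can be followed across stages, but cannot be combined with the other's into shares of total protein. As a landmark, most stressed cells should have a cluster of mTOR-positive lysosomes next to the nucleus, with granule mTOR lying elsewhere. Markers must decide the identity of any bright focus.

Validation requires mTOR knockdown in both series. Depleting RagA and RagB, which delocalizes lysosomal mTOR, is a useful supplement. The granule signal deserves the closest scrutiny, because the case for selectivity is qualitative and leaves room for cross-reactivity. Any extension to other cells, stresses or fixatives requires these checks afresh.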